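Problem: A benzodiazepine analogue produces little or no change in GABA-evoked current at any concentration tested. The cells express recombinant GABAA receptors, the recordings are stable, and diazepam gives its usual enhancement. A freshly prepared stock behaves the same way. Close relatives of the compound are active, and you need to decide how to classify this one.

Flat curves arise in three ways. The compound may not bind, may bind silently, or may potentiate at the classical benzodiazepine site while inhibiting elsewhere. The electrode records only the net effect. Suspect the third cause particularly if the pendant phenyl ring has a 4′ halogen.

Remedy: Repeat the entire curve with the classical site blocked by flumazenil, and look for currents below the GABA-plus-flumazenil baseline.

1. Test roughly 1–3000 nM with and without 3 µM flumazenil. Use GABA near EC10 and pre-apply the compound and antagonist.
2. Verify that flumazenil eliminates diazepam potentiation. Change cells if washout is poor.
3. Calculate A = I(GABA + compound) / I(GABA) and B = I(GABA + flumazenil + compound) / I(GABA + flumazenil). Correct both against time-matched controls, since rundown resembles inhibition.
4. Obtain at least four independent experiments. Count inhibition only if it depends on concentration and the confidence interval of its plateau excludes 1.

Diagnosis:

- If A is flat and B falls, report no net modulation alone, with inhibition unmasked by flumazenil, consistent with opposing actions.
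- If both are flat, report no detectable modulation under these conditions. Now try diazepam competition for silent binding. Starting there can mislead, because inhibition elsewhere also shrinks the diazepam response.
- If both fall similarly, the inhibition is independent of the classical site.
- If A rises after all and B stays at 1, potentiation depends on the classical site.
- If both rise, increase flumazenil. This should suppress a compound that was outcompeting it, whereas persistent activity suggests another site.

Limits: Evidence for masking is sparse and confined to α1β2γ2 receptors, and the inhibitory site is unidentified. To check your diagnosis, use receptors without a functional benzodiazepine site, which the compound should inhibit on its own.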